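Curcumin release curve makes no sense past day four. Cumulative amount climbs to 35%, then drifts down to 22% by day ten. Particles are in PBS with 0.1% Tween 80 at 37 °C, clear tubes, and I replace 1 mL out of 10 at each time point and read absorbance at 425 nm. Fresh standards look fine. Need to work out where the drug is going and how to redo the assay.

The curcumin is most likely degrading after release. It is unstable at pH 7.4 and 37 °C, light speeds the loss, and 0.1% Tween protects it only partly. Once release slows, degradation overtakes it and the curve falls. Fresh standards wouldn't reveal this.

Check the arithmetic first, though. Each sample removes 10% of the dissolved drug, and four or five uncorrected withdrawals would take 35% to about 22% by themselves. Cumulative mass is the current concentration times 10 mL, plus the sum of all earlier concentrations times 1 mL. The remaining candidate is precipitation or adsorption to the tubes.

To separate the physical losses, incubate free curcumin in your medium at a typical sample concentration, in both clear and foil-wrapped tubes. Read at 0, 4, 24 and 72 hours, then spin, empty the tubes and extract the walls and any pellet with ethanol. Extra loss in clear tubes indicates light, recovery in ethanol indicates precipitation or adsorption, and unrecovered loss in the dark indicates chemical breakdown.

For the rerun, use amber or wrapped tubes in triplicate. Pellet the particles and replace all the medium at each time point, several times on day one and daily afterwards, then sum the amounts collected. Raise Tween to 0.5% and keep curcumin below a third of its measured solubility. Fresh ascorbic acid at around 0.1% can help, provided you recheck the pH. Dilute samples 1:1 with ethanol and read promptly against matched standards. Before committing ten days, confirm that free curcumin gives at least 90% recovery over one sampling interval.

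If it doesn't, set up separate tubes for each time point, dissolve the washed pellets and calculate release from what remains, ideally by HPLC. Extract your current particles too, since true release may be well above 35%.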